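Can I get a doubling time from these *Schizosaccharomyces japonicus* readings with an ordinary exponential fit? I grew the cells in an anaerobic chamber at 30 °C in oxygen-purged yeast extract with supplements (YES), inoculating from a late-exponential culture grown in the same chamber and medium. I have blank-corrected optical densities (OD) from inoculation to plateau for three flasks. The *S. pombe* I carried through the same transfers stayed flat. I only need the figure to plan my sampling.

Yes, the ordinary fit is right. Plot ln(OD) against time for each flask, fit the straight stretch to obtain its slope μ, and calculate ln(2)/μ. Average the three doubling times and note their spread. For sampling within exponential phase, the wait is lag + ln(target OD/starting OD)/μ.

The case that calls for more work is anaerobic culture in Edinburgh Minimal Medium (EMM). This yeast can grow about as quickly there at 37 °C as it does in air, but reports from different laboratories conflict, and no explanation has been established. Anyone choosing EMM should try it under their own conditions, following an anaerobic preculture in EMM. The tested fallbacks are YES and buffered, supplemented yeast nitrogen base.

You used YES, so that uncertainty does not touch your data. The species grows in it without oxygen or added sterols. Your earlier passage has already diluted the lipids made in air, and the flat *S. pombe* gives no hint of a leak. Go ahead with the readings you have.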